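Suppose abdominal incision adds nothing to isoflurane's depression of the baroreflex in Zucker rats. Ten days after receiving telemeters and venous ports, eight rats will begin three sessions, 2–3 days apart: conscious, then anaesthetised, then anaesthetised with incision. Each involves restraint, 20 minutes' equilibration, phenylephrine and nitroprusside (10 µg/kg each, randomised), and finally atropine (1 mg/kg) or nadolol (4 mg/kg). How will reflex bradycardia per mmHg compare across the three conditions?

Reflex bradycardia per mmHg will be greatest in the conscious session and lower, by about the same amount, in both anaesthetised sessions. The values with and without incision should differ only by ordinary experimental scatter.

Phenylephrine raises arterial pressure, which increases baroreceptor firing and slows the heart, mainly through the vagus. Isoflurane depresses this reflex, so each mmHg of pressure rise produces less slowing. It may also shrink the pressor response, but dividing by the measured pressure change largely accounts for that. If incision adds no further depression, the third session will resemble the second.

Because the sessions always run in the same order, it is worth asking whether something left over from one could pass for an effect of the next condition. It would have to persist for at least 48 hours. Phenylephrine and nitroprusside boluses act for minutes, far too briefly at these doses to cause lasting desensitisation. Atropine and nadolol are given after that day's reflex measurements, and with half-lives in rats of roughly an hour to several hours, they have many half-lives in which to clear. Appreciable receptor adaptation generally needs sustained blockade.

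Recovery and handling are also unlikely to change the ranking. By ten days, the main cardiovascular disturbance from implantation has settled, and the whole series takes only another four to six days. Habituation to restraint would, if anything, improve reflex gain by reducing stress, and it has little scope to act in the later sessions, when the rats are unconscious during testing.

The fall in gain after the first session can therefore be attributed to isoflurane, giving the order **conscious > anaesthetised ≈ anaesthetised with incision**.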